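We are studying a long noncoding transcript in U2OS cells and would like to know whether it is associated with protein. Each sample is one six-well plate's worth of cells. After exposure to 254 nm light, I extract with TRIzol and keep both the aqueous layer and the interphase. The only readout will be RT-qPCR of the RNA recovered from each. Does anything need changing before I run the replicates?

Most people would start with ordinary UV crosslinking at about 400 mJ/cm², and that is right for your experiment.

Small samples cause trouble when the aim is to identify the captured proteins. UV appears to attach only a small share of the protein molecules sitting on RNA, so discovery proteomics on limited input does much better with 10 minutes in 0.1% formaldehyde. Your readout, however, is the RNA. A few crosslinks can pull an entire transcript into the interphase, even if most of its proteins remain unattached. The shortfall in protein therefore gives you no reason to change.

Keep the first aqueous layer, clean the interphase with two further separations, digest it with proteinase K and purify the RNA. Assay matched proportions of both fractions, and process unirradiated cells in parallel. A shift from the aqueous layer to the interphase after irradiation indicates that the transcript is protein-bound.

Report it in those terms. Good RNA recovery will not tell you how much of the associated protein you captured.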